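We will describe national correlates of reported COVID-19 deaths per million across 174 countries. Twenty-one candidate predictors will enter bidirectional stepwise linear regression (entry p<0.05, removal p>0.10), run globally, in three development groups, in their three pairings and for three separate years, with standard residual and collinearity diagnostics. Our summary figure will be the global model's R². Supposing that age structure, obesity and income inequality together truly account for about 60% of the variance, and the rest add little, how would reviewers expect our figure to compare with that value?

An R² calculated on the data used to select and fit a model tends to be optimistic, so the issue is the size of that optimism. With 174 countries and a true value of 0.60, fitting only the three real predictors gives an expected R² of about 0.61. Forcing in all 21 gives roughly 1 − 0.40 × 152/173, or 0.65. Stepwise selection should fall between these. Of 18 uninformative candidates, about one would enter at p<0.05, adding roughly 0.01 to 0.02. Serious inflation would require far fewer countries or far more candidates.

Running many models also creates opportunities for chance significance. This matters for a weak predictor appearing in just one development group or year, particularly as the smaller groups are easier to overfit. However, those runs do not alter the global R², which was chosen as the summary in advance. Nor could chance plausibly supply the main association: three predictors explaining 60% of the variance correspond to an F statistic of about 85, far beyond any relevant multiplicity correction.

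Correlation among predictors could lead the procedure to substitute a proxy, such as life expectancy for age structure. That would change the interpretation of the selected variables, but would barely affect R², because a successful proxy carries much the same information.

Reviewers should therefore expect a figure close to the true value and slightly above it on average, at about 0.62. Sampling uncertainty of roughly 0.05 in either direction, as one standard error, exceeds that bias, so a result from the mid-0.50s to the high 0.60s would be unsurprising. The global R² is a reasonable descriptive summary of reported mortality, and a bootstrap that repeats the selection step would quantify the small optimism.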